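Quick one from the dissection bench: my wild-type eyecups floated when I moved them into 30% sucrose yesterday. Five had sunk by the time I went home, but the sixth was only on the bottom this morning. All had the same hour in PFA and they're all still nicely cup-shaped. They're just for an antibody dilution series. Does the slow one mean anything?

No, the slow one is almost certainly fine. Eyecups float in 30% sucrose until enough has soaked in, and anything from a few hours to overnight is normal. A little extra vitreous, some attached fat or a tiny trapped bubble is enough to hold one back. It has sunk and kept its shape, so use it alongside the other five.

You can embed them all today. Wick off the excess sucrose, let them sit in OCT for 15 to 30 minutes, and tease any bubbles out of the cups, since those leave holes that tear sections. Then freeze on dry ice and store them sealed at minus 80°C. For the dilution series, use neighboring sections from one block, including one for a secondary-only control, so that antibody concentration is the only thing changing.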